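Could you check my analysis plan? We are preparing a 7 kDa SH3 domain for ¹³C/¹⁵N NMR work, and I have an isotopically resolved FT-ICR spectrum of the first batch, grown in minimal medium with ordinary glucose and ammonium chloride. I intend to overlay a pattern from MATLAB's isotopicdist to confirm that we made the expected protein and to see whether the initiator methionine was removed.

The positions and heights of isotope peaks follow from the elemental formula and the isotope abundances, so a simulator must be accurate at the abundances in your sample. That becomes a concern when isotopicdist is pushed to nearly 100% ¹³C and ¹⁵N, where its masses can be many ppm out. Your batch grew on ordinary glucose and ammonium chloride. It has the natural abundances that the function was designed for, so go ahead.

Work out the formulas with and without the initiator methionine, including any residues left by a tag, and simulate both with the default abundances. Convert your measured peaks to neutral masses by multiplying each m/z by its charge and subtracting 1.007276 Da per charge. Scale the patterns to the same height and overlay them.

The candidates differ by about 131 Da, so the choice should be clear. Compare whole envelopes, since the monoisotopic peak is weak at this size, and look for both forms in case processing was partial. There is no enrichment to fit in this batch.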